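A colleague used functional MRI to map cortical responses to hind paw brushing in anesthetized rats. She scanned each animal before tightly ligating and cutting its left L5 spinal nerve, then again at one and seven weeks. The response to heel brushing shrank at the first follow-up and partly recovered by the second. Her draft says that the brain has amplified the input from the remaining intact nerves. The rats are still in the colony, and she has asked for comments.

The recovery could also reflect returning L5 input. Cut axons can sprout just proximal to the suture, pass around it and rejoin the sciatic nerve. This route can conduct by two weeks and reach the paw by three to four. A cortical image cannot show which root delivered a signal, so I recommend the following.

1. Divide the distance from injury to heel by 4 mm/day, an upper growth rate. For 88 mm, arrival could be around day 22. The first follow-up should be safe, but the second is not.

2. In a terminal session, examine the ventral side of the ligature under a dissecting microscope. Regrowth starts out translucent and later whitens. A secure knot proves nothing about disconnection.

3. Most importantly, image the heel response, free the stump, cut it and all regrowth at the original injury site, and image again. What survives a complete cut is spared input. Interpret any decrease cautiously, because cutting also silences most spontaneous L5 firing and could change central excitability.

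4. Finish by cutting the L5 dorsal root centrally and recording from 30–50 µm filaments across most of it while stimulating the sciatic nerve and probing the skin. Evoked responses should be absent. This is destructive, so use separate rats without the second cut to demonstrate conduction through the bridge. Changing myelination makes conduction velocity unreliable for classifying those fibers.

5. In the next cohort, inject DiI into the paw just after transection and look for labeled L5 ganglion neurons at seven weeks.

6. Keep any accompanying withdrawal tests at one site in L4 territory, remembering that dermatomes overlap and thresholds cannot identify the afferents.

Regrowth may depend on surgical technique. Until she has checked her own animals, the draft should name both spared and regenerated afferents as possible sources.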